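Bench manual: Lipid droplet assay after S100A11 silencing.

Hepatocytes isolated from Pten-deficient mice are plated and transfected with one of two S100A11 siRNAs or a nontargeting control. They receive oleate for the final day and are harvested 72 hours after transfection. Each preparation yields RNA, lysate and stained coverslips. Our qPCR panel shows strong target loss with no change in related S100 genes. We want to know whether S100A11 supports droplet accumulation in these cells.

Silencing here lasts only three days and takes place in a dish. The recognized complication of S100A11 knockdown, a partial loss of S100A10 protein that qPCR misses, arises with a month or more of treatment in the living liver. Brief siRNA treatment of cultured hepatocytes leaves that protein intact. Since the question concerns only these cells, ordinary validation is appropriate and no additional knockdown group is needed.

1. Calculate relative expression for S100A11 and the related genes, using stable reference genes and the nontargeting wells from the same preparation. This documents silencing and screens for cross-targeting of similar transcripts.

2. Blot the lysate for S100A11 and normalize to total protein. A protein can persist after its message has fallen, so confirm that the target itself is depleted.

3. Compare cell counts and viability across conditions. Transfection stress can alter lipid storage and imitate a specific effect.

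4. Image coded coverslips with fixed settings, and measure droplet number and area per cell. Expressing results per cell prevents differences in plating density from looking like differences in fat.

5. Average replicate wells within each isolation, then compare conditions across isolations with a paired analysis. Wells from one mouse are not independent biological replicates.

6. Check that both siRNAs move the result in the same direction. Unrelated reagents are unlikely to share an off-target effect.

7. If both reduce droplets in healthy cells, conclude that S100A11 supports droplet accumulation under these culture conditions. That is the claim the design tests.

Anyone extending this work to long-term treatment of mice should check S100A10 protein in those livers. The secondary loss may not occur in every model, and reports of its effect on steatosis conflict between laboratories.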